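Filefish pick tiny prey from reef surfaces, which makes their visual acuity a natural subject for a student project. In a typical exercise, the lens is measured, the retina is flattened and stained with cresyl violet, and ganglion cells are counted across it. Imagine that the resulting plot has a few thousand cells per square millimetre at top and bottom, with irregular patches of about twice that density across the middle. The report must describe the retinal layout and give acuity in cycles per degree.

Before interpreting those patches, establish that the cells across the middle could be seen. Where vitreous is thick, it can be most stubborn over the centre and horizontal meridian, just where a visual streak runs. Tissue beneath it stains weakly. An unbroken streak can thus be plotted as patches, and its true peak may be two or three times the recorded one. Sensible values at top and bottom say nothing about this, and neither denser sampling nor repeating the same preparation will cure it.

Look at the meridian and the periphery in turn under the microscope. Deeply coloured cells with room between them are really sparse. Barely tinted fields are missing observations. When these overlap the expected streak or peak, start again with another retina, and collect enough eyes to allow several failures.

On the new retina, take off all the vitreous you can without scraping the cells. Go back over the centre and meridian, noting anything left. Mount it with the ganglion layer uppermost, dry it overnight in formalin vapour, stain it and repeat the comparison.

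Once staining is uniform, count around 200 sites, seeking a coefficient of error below 0.1, and revisit the densest region at half the grid size. If displaced amacrine cells cannot be distinguished, keep them in and say so. Subtracting a fixed percentage tends to shrink the peak unfairly, because in reef fish they lie mainly elsewhere.

Multiply lens radius in millimetres by 2.55 to get f, then find a = arctan(1/f) in degrees. A peak of D cells/mm² gives √D/(2a) cycles/degree.

Finally, consult cone maps and relatives of comparable size. Shallow reef fish generally fall within 4–27 cycles/degree, and behaviour that outperforms the anatomy suggests missed cells. The size of the staining bias rests on few retinas, and some fish do have multiple peaks. Trust those that reappear in clean, evenly coloured mounts.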